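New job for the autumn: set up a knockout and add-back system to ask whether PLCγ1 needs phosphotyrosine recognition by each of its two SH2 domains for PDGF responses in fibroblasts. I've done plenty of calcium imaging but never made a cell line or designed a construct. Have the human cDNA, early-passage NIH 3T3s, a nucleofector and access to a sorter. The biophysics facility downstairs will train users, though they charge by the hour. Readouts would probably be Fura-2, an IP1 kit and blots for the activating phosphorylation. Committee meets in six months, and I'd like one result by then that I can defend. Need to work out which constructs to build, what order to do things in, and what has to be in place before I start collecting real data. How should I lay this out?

Build wild type, R586K (N-SH2), R694K (C-SH2), the double mutant, Y783F and empty vector, in a lentiviral backbone with a modest promoter and IRES-mCherry, which suits Fura-2. Check the numbering against your cDNA. N-SH2 mainly docks on the receptor, whereas C-SH2 binds PLCγ1's own pY783 to relieve autoinhibition, so that mutant could be phosphorylated yet inactive.

In months one and two, clone, arrange lentiviral approval and establish parental responses to PDGF-BB (about 1 to 50 ng/mL after overnight starvation). Nucleofect Cas9 protein with guides that spare the human cDNA, sort single cells, and verify two knockout clones by sequencing and blotting.

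In month three, transduce and sort pools for near-endogenous expression. Meanwhile, purify wild-type and mutant SH2 domains and book a few facility hours for thermal shifts and phosphopeptide binding, to show that the mutants fold but don't bind. C-SH2 also contacts the catalytic core, and a pocket mutation might disturb that surface without unfolding it. To check, ask the facility to compare peptide-free HSQC spectra of ¹⁵N-labelled wild-type and mutant C-SH2 in identical buffer (you'll need peak assignments). If shifts reach that surface, try another substitution or claim only that an intact pocket is needed.

Start real data in month four, once knockouts have lost the calcium response, wild type restores it, and expression and receptor phosphorylation match across lines. If clones lag, use an efficiently edited pool.

For the committee, aim for Fura-2 on three independent days in both clones, backed by pY783 blots and receptor co-immunoprecipitation. End each recording with ATP to show that silent cells can still release calcium. IP1 can wait.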